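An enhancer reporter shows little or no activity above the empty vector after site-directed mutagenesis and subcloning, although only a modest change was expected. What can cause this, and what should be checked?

Suspect the construct or DNA prep first. In rough order of likelihood:

- Cloning may have lost the insert or damaged the promoter or reporter. Sequence the whole plasmid, and reclone into fresh backbone if needed.
- The prep may be impure, degraded or overestimated. Check it on a gel, quantify by fluorescence and remake it. A low cotransfected control signal suggests toxicity or poor transfection.
- The assay may have failed. If wild type is also low, replace the cells and reagents.
- The mutation may remove an essential site or create a repressor site. Rescan the sequence and try a different substitution.

The quickest comparison is two independent mutant clones beside wild type, all prepped and transfected together. If verified mutants stay inactive and reverting the mutation restores activity, believe the result. Before calling the site essential, though, delete it along with its surrounding sequence. If activity survives, the substitution may have disrupted a local protein complex or left a neighboring repressor unopposed.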